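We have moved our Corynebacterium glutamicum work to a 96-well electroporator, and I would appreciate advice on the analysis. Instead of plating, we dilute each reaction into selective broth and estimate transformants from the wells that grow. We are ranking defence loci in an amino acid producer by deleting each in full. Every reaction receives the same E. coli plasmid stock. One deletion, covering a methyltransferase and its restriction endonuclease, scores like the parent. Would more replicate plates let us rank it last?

More plates would only sharpen an ambiguous comparison. This deletion also erases methylation, which may have been silencing a nuclease that attacks methylated plasmid. A major defence could then score as irrelevant because another took over. There is too little evidence to say how often that happens, so use the next run to find out for your strain.

Most importantly, add a recipient with an inactive endonuclease and a working methyltransferase. Convert your well counts to most probable numbers per microgram. Rank the locus by this recipient's value over the parent's with unprotected plasmid, taking intervals from log-transformed replicates.

Lay out those two recipients and the full deletion against three stocks, prepared from E. coli, the parent and the full deletion. Be suspicious if the full deletion accepts its own stock far more readily than the parent's.

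Finally, include full-deletion cells grown with a methyltransferase construct or its empty vector. Improvement with methylated stocks, with no change for the deletion's own stock, supports a derepressed nuclease. Until you have the new comparison, leave this locus unranked.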